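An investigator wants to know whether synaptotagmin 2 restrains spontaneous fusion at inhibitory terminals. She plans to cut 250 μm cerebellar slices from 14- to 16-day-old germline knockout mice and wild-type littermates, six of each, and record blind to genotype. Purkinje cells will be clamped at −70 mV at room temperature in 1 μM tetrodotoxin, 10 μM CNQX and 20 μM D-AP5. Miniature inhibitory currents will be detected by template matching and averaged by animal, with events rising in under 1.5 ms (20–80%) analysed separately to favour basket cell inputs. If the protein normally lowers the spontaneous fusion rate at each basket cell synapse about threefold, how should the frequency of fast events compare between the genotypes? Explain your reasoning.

Fast miniature events should be roughly three times as frequent in the knockouts. Tetrodotoxin removes action potential-driven release, and CNQX and D-AP5 block fast glutamatergic currents, so the remaining events report spontaneous fusion at inhibitory terminals. Removing a threefold restraint should triple the rate at each affected synapse. The rise-time criterion enriches for basket cell inputs because they lie on or near the soma, whereas distant dendritic inputs are slowed by cable filtering.

Recorded frequency, however, is the rate per synapse multiplied by the number of synapses, and a germline knockout develops without the protein. Could it have formed fewer basket cell contacts? To cancel the effect, it would have to lack about two-thirds of them. That is unlikely, because synaptotagmin 2 acts in vesicle fusion, and synapses generally assemble even when fast evoked release is badly impaired. A modest difference would only adjust the ratio. For illustration, 20% fewer contacts would still give a 2.4-fold increase. Littermate controls match age and background, while blinding and averaging by animal keep the comparison fair.

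The straightforward prediction therefore holds. Knockout Purkinje cells should show a clearly higher frequency of fast events, approaching threefold to the extent that those events come from basket cells, and six animals per genotype should ordinarily be enough to reveal a difference that large.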